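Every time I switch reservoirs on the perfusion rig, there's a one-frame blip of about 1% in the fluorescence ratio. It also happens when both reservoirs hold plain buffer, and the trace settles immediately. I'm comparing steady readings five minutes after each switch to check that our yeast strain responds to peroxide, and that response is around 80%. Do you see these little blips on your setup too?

Little blips like that are common on perfusion rigs, and yours is nothing to worry about. It happens with plain buffer in both reservoirs, so it comes from the switch itself. At about 1% for a single frame, it has no bearing on an 80% response measured five minutes later.

The likeliest cause is a brief pressure pulse as the valve changes over, which nudges the cells or flexes the coverslip. If your two channels are acquired one after the other, they catch slightly different moments of that movement, so it doesn't quite cancel in the ratio.

I'd carry on with the rig as it is. Average the same window each time, say 30 seconds around the five-minute mark, and compare it with a baseline ending just before the switch. You can leave the blip in the plotted trace and mark the switch time. Keep one of those buffer-only recordings too, as it's a good control showing that switching alone causes no lasting change.

If you later want to measure the first few seconds of the response, matching the liquid heights in gravity-fed reservoirs usually reduces the pulse. For checking that your strain responds to peroxide, you already have what you need.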